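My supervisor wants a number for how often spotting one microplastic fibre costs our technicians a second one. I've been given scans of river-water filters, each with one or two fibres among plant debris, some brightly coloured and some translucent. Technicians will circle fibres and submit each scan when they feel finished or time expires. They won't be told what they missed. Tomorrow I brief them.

I should tell them that a filter may be free of fibres, or hold one or two. I'll slip in fibre-free scans and make sure Submit works with nothing circled.

If I assured them that every filter was contaminated, they would push on until they had circled something. That extra effort rescues solitary translucent fibres but scarcely improves recovery of both in a pair, so my comparison would exaggerate the loss after a first find.

I don't know how large that bias is for filters. In a dry run, I'll check that people willingly submit blank answers with time remaining.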